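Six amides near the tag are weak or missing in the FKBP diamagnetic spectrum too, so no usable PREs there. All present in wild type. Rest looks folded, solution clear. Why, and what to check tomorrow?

My best bet is exchange broadening, with the tag or the cysteine mutation causing local motion on the microsecond to millisecond timescale. These are the causes I'd consider, likeliest first:

1. The tag is moving between contacts on the surface, or dipping into FKBP's hydrophobic binding pocket if that is within reach. Warming may sharpen the peaks, but moving the tag is the dependable fix.
2. The mutation itself has loosened the local structure, particularly if it replaced a glycine or a partly buried residue. That calls for a different site.
3. The peaks have moved or split. Weak signals at the wild-type positions could then be untagged protein, so look for new peaks nearby and relabel if needed.
4. If you made the control with ascorbate, some radical may remain, although it would take a lot to erase peaks. Add another two to five equivalents of fresh, pH-matched ascorbate and wait an hour or two.

Tomorrow, inspect the existing spectrum at lower contours and get an intact mass to confirm complete, single labelling. Then run the most informative experiment, an HSQC of the untagged mutant. For a disulfide-linked tag, simply treat an aliquot with 5 to 10 mM DTT for an hour near neutral pH. If the six peaks return, the tag is responsible. If they stay weak with the tag confirmed gone, blame the mutation.

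If time allows, record the tagged control at 15, 25 and 35 °C. Marked recovery relative to the other peaks supports exchange, and you could collect both PRE datasets at the best temperature.

If nothing restores them, you can still use the remaining PREs, provided those peaks overlay well on wild type. Amides within roughly 10 to 12 Å of a nitroxide usually vanish anyway, so you have lost little. Leave these six out rather than assigning them short distances. If shifts extend further or reach the binding pocket, move the tag to an exposed site away from it.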